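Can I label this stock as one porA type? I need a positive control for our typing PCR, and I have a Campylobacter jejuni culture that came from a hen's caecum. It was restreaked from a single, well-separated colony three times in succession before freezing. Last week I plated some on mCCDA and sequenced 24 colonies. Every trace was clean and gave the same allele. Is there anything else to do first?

Most people would accept the matching colonies and label the tube, and here that is right. Identical picks mislead when a mixed population, such as caecal contents, goes onto the plate, because abundant types can grow there without turning up among the picks. That situation calls for deep amplicon sequencing of the sample and of all the plate's growth. Your culture went through three rounds of single-colony purification, so the hen's mixture has already been left behind. The picks are a routine identity check on a clone. Record the allele and use the stock.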